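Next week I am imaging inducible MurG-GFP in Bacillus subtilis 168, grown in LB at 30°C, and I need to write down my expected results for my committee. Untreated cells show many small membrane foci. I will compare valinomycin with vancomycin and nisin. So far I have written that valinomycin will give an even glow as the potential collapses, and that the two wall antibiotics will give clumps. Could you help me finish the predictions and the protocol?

Change the valinomycin prediction to large membrane foci with small ones surviving alongside. MurG apparently needs no potential to bind. It follows fluid domains, some of which are thought to be pulled together as MreB clusters.

All three drugs should therefore give clumps, and your comparison depends on the rest of the cell. Predict no small foci with vancomycin, and added cytosolic fluorescence with nisin.

1. Find doses that cut growth by 50–70% without lysis. Start valinomycin near 10 µg/mL with 300 mM KCl, and run a KCl control.
2. Treat around OD600 0.3 and photograph phase-dark cells after 10 and 30 minutes. Expect fewer small foci at the later valinomycin time point.
3. Tally large foci, small foci and cytosolic signal independently. DiIC12 staining should show similar clustering.
4. Verify depolarization with both DiSC3(5) and GFP-MinD.
5. Overlay GFP-MreB images taken 30 seconds apart, judging only unclustered membrane signal. Movement should continue only with valinomycin.

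Tell your committee that the explanation is inferred and that MurG has also been described as insensitive to depolarization, so your images are a real check.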